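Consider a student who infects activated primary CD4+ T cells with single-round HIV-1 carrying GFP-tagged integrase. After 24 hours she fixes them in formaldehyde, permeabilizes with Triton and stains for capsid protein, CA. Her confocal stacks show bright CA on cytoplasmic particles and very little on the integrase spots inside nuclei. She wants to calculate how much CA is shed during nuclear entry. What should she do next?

She should repeat the stain with both PF74 and methanol. The host protein CPSF6 covers nuclear capsids and blocks antibodies, which looks just like uncoating. Her cytoplasmic particles need no unmasking, so their brightness proves nothing.

At 22 hours, she gives live cells 15 µM PF74 to displace CPSF6. After two hours at 37°C, she attaches them to coated glass, drug still present, and fixes in 4% formaldehyde for 15 minutes. She washes, extracts in ice-cold methanol for 10 minutes, washes again, blocks and stains.

Remember that either treatment suffices in HeLa-derived cells, while her cells, like SupT1, need both. Nobody knows why, and evidence beyond these cells is limited. For each cell type, macrophages included, you must compare neither, each and both.

The drug has a price. It can open capsids, expose viral DNA and move complexes out of nuclear speckles, so she must assess integrity, DNA exposure and location without it. She should find the shortest effective pulse and, because labs disagree about whether spots disappear, count integrase spots per nucleus against a DMSO control.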